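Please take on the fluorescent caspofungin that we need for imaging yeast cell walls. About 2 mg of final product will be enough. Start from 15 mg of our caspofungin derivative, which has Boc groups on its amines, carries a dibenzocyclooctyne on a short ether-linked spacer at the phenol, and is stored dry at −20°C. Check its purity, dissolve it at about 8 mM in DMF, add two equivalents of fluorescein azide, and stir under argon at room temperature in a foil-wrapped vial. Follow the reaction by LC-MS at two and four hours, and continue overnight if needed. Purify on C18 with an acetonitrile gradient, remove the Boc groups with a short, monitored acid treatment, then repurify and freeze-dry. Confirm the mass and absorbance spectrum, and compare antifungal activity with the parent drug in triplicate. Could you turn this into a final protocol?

The order of steps looks right to me. Acid can rearrange a dibenzocyclooctyne into an unreactive species of the same mass, but here the alkyne becomes a stable triazole before it meets the deprotection mixture. Any material spoiled in storage would show up as starting mass that refuses to react. Two product peaks of equal mass would most likely be the expected triazole regioisomers, which I can pool.

Acid damage to caspofungin's aminal and benzylic alcohol is a more plausible risk, but the resulting mass changes should be visible during a short, monitored treatment. Assuming a starting mass near 1,700, I have about 9 micromoles, so 2 mg requires only around 12% overall yield.

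Could the final tests pass for the wrong reason? Free dye would give the right absorbance, while unlabelled drug could supply the antifungal activity. However, both differ from the conjugate in mass and should differ in retention, and two purifications give me good opportunities to remove them. I see no reason to add a step.

I will check the derivative by LC-MS, dissolve 15 mg in about 1.1 mL of DMF, and add two equivalents of fluorescein azide, roughly 18 micromoles, adjusting both to the actual formula weight. The mixture will stir under argon at room temperature in a foil-wrapped vial, with LC-MS at two and four hours and overnight reaction if needed. After C18 purification with a water and acetonitrile gradient, I will dry the conjugate and treat it with cold TFA in dichloromethane, sampling every few minutes and removing the acid as soon as the Boc groups are gone. I will promptly repurify, freeze-dry and store it dark at −20°C. Finally, I will confirm the mass, record absorbance in pH 8 to 9 buffer, and compare minimum inhibitory concentrations with caspofungin in triplicate.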